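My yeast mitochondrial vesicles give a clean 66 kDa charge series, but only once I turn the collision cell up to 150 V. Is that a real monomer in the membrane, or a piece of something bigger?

My bet is a piece of something bigger, but 150 V can also free an intact monomer from lipid, so check the charge. A compact 66 kDa protein carries roughly 13 to 18 charges, while an ejected, unfolded subunit usually carries over 20, although membrane subunits can leave with fewer.

Step from 50 to 200 V, looking for a complementary series at high m/z. Then isolate high m/z windows and activate them. A parent whose mass and charge equal the sum of the two products settles it. If none appears, raise in-source activation with the collision cell low. Mild supercharging with 5% (v/v) glycerol may help free a parent there, but that's uncertain for mitochondria, so compare with and without. Finding none leaves it open, so try blue native PAGE with proteomics.

If your mitochondrial prep used BSA, rule that out first. It weighs 66.43 kDa and sticks to membranes, so compare with a standard and repeat without it if they match.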